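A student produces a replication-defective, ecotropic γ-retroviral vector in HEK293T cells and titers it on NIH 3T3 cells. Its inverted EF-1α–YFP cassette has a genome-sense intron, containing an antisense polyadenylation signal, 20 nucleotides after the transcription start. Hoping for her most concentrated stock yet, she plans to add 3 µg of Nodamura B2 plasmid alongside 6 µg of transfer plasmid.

**What should she change, and why?** She should drop B2. Terminating the antisense transcript already averts double-stranded RNA, so B2 offers no rescue and can decrease titer.

**How can she confirm that choice?** Because the penalty rests on little evidence, she should titer at least three pairs of preparations, each comparing 3 µg of B2 plasmid with 3 µg of empty plasmid.

**What might explain low titer without B2?** Backbone splice sites could compete with the intron. Had she used VSV-G, spliced progeny might also transduce producers, renewing double-stranded RNA formation.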